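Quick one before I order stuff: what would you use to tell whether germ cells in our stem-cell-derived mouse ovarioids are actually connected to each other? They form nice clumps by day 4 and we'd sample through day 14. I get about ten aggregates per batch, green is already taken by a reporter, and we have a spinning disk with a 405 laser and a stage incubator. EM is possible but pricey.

I'd start with whole-mount staining for RACGAP1 and TEX14, which mark germ cell intercellular bridges. Clumping alone can be simple adhesion, whereas a ring spanning the boundary between two germ cells is good structural evidence of a connection. Order both, because TEX14 builds up gradually in fetal ovaries and can miss young bridges. Ovarioids may or may not show the same lag.

1. Fix two or three aggregates each at days 4, 7, 10 and 14, and repeat over three batches. Include E14.5 ovary as a positive control, ideally piloting the stain on that first.
2. Use 4% PFA for 30 to 60 minutes, block with serum and 0.5% Triton, and incubate in primaries for two days at 4°C. Put RACGAP1 in far red and a cell outline marker, such as E-cadherin at early stages, in red. If your reporter doesn't identify germ cells throughout, use DDX4 in red for the later samples.
3. Clear the aggregates, mount with a spacer, and image at 60x or higher with 0.3 µm steps. Look for rings roughly 1 µm across, and score the fraction of germ cells with at least one. RACGAP1 also labels ordinary midbodies and remnants, so check in 3D that each ring joins two germ cells, and look for persistence after division stops.
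4. In a subset at each age, put TEX14 in red and score the fraction of rings carrying it, even in patches, as a measure of maturity.

To show that cytoplasm is actually shared, express cytoplasmic PAmCherry, activate one cell at 405 nm, and image every 30 to 60 seconds for about 30 minutes. Spread to particular neighbors while other touching cells stay dark is convincing, and a fixed aggregate controls for stray activation. Check that your microscope has a targeted illumination or FRAP unit before ordering, because the standard 405 line lights the whole field.

Without that unit, mix about 5% red-labeled germ cell precursors into the aggregates and look for RACGAP1 rings at the necks within labeled groups. I'd save EM for an ambiguous result.

Fewer bridges by day 14 could simply reflect normal cyst breakdown, so don't judge the system on that time point alone.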